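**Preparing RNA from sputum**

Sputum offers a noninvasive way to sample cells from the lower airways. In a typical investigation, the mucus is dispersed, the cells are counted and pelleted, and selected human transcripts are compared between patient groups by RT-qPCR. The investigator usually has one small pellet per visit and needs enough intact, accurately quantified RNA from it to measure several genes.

Protocols for cultured cells can leave substantial bacterial DNA in sputum RNA, even when they include a gDNA eliminator column. The likely explanation is that bacterial walls withstand the lysis buffer. The retained DNA raises absorbance and causes underloading of RNA, while the prolonged or repeated DNase treatment needed to clear it degrades transcripts.

Mechanical disruption must therefore precede the column. Combine approximately one million cells with 350–600 µL Buffer RLT Plus, allowing for losses on the beads, and **vortex for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads**. Clarify at 12,000 × g for 1 minute. Apply the supernatant to the RNeasy Plus eliminator column and recover RNA from the flow-through, omitting DNase.

Human-gene controls cannot reveal this contamination. Verify removal by endpoint PCR with universal bacterial primers, using RNA without reverse transcription from matched bead-treated and untreated aliquots, plus a template-free reaction. An absent band means that DNA is undetectable by this assay. The evidence base is small and confined to stable COPD, so heavily infected sputum and larger cell loads require separate validation.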